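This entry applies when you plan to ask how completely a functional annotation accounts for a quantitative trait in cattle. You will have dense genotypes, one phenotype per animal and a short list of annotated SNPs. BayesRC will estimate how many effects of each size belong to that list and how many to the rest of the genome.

A small class faces a huge remainder, which in cattle simulations can collect thousands of tiny effects despite containing nothing causal.

1. Simulate several traits on your genotypes with only annotated causal variants, so any outside effect is misplaced.
2. Match heritability and sample size, and span plausible effect numbers and sizes, because misplacement varies greatly between traits.
3. Refit with unchanged settings, so outside counts are comparable.
4. Report a large real excess as possible missed signal. If counts are similar, claim neither missed signal nor complete capture.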